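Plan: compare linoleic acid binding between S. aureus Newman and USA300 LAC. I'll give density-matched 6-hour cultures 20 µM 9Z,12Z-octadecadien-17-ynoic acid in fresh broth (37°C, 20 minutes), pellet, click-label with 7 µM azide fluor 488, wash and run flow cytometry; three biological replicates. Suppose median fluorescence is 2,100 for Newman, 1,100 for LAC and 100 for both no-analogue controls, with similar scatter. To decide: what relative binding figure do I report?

Report that Newman binds about twice as much linoleic acid analogue as LAC, or equivalently that LAC gives 50% of the Newman signal.

Subtracting the no-analogue background gives 2,100 − 100 = 2,000 for Newman and 1,100 − 100 = 1,000 for LAC, a ratio of 2.0. The uncorrected ratio of 1.9 is slightly compressed by the background that both strains share.

Could Newman look brighter simply because its cells are larger or more clumped? Cytometry measures fluorescence per event, so that would matter if Newman events contained about twice as much cell material. Such a difference should shift the scatter, which is similar here. The equal controls also show that autofluorescence and nonspecific dye sticking do not account for the gap.

Calculate the corrected ratio within each biological replicate and present the three values with their geometric mean and spread, running any test on the log ratios. Label the figure as relative cell-associated analogue after 20 minutes at 20 µM, which includes both surface-bound and incorporated probe.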